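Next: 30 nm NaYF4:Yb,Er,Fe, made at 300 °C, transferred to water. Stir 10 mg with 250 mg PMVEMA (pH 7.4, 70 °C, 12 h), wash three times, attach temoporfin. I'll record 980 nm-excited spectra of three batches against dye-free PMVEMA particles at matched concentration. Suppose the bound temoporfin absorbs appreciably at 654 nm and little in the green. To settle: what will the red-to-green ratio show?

Under 980 nm excitation, erbium gives green bands near 520 and 540 nm and a red band near 654 nm. Bound temoporfin overlaps the red band, so it can remove red emission by reabsorption and by direct transfer from erbium ions near the surface. It should take little from the green.

Could the PMVEMA step itself shift the spectrum? Water and surface groups do quench particles this small, and 12 h at 70 °C may alter their brightness and band ratio relative to the original material. However, the dye-free reference has had the same coating treatment and is measured in the same medium. That shift is already in the baseline, so it cannot account for a difference between the two samples.

Integrate roughly 640–680 nm and 515–560 nm, keeping laser power and cuvette geometry fixed because the ratio depends on excitation intensity. Compare each batch with its dye-free counterpart. Temoporfin's own fluorescence also lies near 650 nm, but its low quantum yield means it will return only a small part of the absorbed light.

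The size of the change will depend on dye loading and may be modest, since erbium deep inside a 30 nm particle transfers energy poorly to the surface. The red-to-green ratio will be lower with temoporfin attached, with a weakened red band and largely unchanged green bands, consistent with the dye taking up the red emission.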